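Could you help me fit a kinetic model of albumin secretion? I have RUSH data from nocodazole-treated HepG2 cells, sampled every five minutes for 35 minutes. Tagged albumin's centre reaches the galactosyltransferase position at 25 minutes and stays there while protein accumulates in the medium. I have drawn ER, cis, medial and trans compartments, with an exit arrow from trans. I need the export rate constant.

Establish where that arrow belongs before fitting. Your position is Σfᵢxᵢ, an average weighted by each compartment's cargo fraction. Incoming cis albumin plus a large trans-Golgi network (TGN) pool could give the same plateau. Since the rate constant is export flux divided by the amount in the donor compartment, you could be dividing by the wrong pool.

1. Most importantly, sample to at least 60 minutes, until the ER clears while Golgi signal persists. Movement beyond galactosyltransferase to TGN46 would argue against your diagram.
2. Obtain compartment fractions at 30 minutes by immunogold electron microscopy of more than 15 oriented stacks. Look for peaks in the first cisterna and TGN.
3. Add a furin site that gives a clear size shift, then blot cells and medium over time. Exclusively cleaved secreted albumin with largely intact cellular albumin supports transit, though cleavage can also happen later.

If these concur, add a TGN compartment and constrain the fit with the gold fractions. Do check in HepG2 itself, as support comes chiefly from HeLa cells and other groups' findings are mixed.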